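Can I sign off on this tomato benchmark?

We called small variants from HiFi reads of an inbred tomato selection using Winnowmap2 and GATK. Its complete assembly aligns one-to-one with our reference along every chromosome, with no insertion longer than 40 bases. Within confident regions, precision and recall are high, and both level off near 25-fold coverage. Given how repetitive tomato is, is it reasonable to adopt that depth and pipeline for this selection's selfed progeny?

Best answer: Yes, adopt both. Repeats become a serious trap when the sample has stretches with no counterpart in the reference. Reads from those stretches can pass mapping-quality filters at the wrong locus, and that is the setting where Winnowmap2 tends to trail minimap2 and tracing simulated reads to their source pays off.

Your chromosomes match end to end, with insertions far shorter than a read, so there are no such stretches. Take the benchmark at face value and report SNV and indel accuracy as you normally would.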